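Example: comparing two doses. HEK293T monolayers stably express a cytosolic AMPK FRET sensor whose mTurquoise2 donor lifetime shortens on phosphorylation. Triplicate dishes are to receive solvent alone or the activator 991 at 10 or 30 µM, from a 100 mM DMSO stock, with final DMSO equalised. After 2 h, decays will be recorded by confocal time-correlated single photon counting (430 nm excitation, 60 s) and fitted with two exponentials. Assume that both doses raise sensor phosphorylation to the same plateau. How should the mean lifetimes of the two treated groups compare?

A cell in either treated dish encounters 991 and the same harmless trace of DMSO, about 0.03%. The compound enters and binds AMPK, and sensor phosphorylation rises over minutes until phosphatases balance it. The lower dose may get there later, but both reach the same plateau by assumption. Because the drug remains in the medium, that state should persist through transfer to the microscope and the 60 s recording.

The remaining difference is that each sensor molecule is surrounded by up to three times more 991 at the higher dose. Could this alter its lifetime directly? The mTurquoise2 chromophore is buried in a protein barrel, and even unhindered collisional quenching at 30 µM would shorten a lifetime of a few nanoseconds by only roughly 0.1%. A visible effect would require specific binding to the sensor or enormous cytosolic accumulation, and neither is suggested here. Fluorescence from the compound is also unlikely to compete with the bright donor, since its aromatic system should absorb mainly in the ultraviolet, well below 430 nm.

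The 10 and 30 µM groups should therefore have the same mean lifetime within measurement error, and both should be shorter than the solvent control.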